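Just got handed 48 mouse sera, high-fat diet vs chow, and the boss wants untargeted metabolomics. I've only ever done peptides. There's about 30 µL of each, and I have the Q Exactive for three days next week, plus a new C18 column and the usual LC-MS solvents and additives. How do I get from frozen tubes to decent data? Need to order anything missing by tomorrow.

I'd use a methanol precipitation and run C18 in both polarities. Order a labelled metabolite standard mix and low-volume vial inserts, and check that you have a SpeedVac and an analytical-flow LC with a HESI source, since these settings assume a 2.1 mm column.

1. Thaw on ice and pool 4 µL from each serum for QCs.
2. In random order, mix 20 µL serum with 80 µL cold methanol containing standards. Treat pool aliquots and water blanks identically.
3. Vortex, hold at −20 °C for 30 minutes, and spin at 15,000 g for 10 minutes.
4. Dry two 35 µL portions without heat, one per polarity. Redissolve each in 35 µL of 20% methanol and spin again.
5. Inject 3 µL at 0.3 mL/min, running 2 to 98% acetonitrile with 0.1% formic acid over 12 minutes, then washing and re-equilibrating for four minutes each.
6. Acquire m/z 70 to 1,000 at 70,000 resolution, with ddMS2 on the pool. Allow singly charged precursors, which peptide methods exclude.
7. Run blanks, ten conditioning QCs, then randomised samples with a QC every eight, allowing about a day per polarity.
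8. Process in MS-DIAL, dropping background features and those above 30% QC CV.

Rehearse on spare serum first. Sugars and many amino acids barely retain, so add HILIC later if those matter.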